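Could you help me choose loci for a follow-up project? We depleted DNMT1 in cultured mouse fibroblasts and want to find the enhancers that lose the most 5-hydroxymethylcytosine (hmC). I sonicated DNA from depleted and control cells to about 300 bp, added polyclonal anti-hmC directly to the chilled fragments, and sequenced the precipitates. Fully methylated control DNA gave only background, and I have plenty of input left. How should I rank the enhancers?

Repeat the immunoprecipitation on denatured DNA before ranking anything. In a duplex, an antibody can recognize hmC opposite methylcytosine (mC) or another hmC, yet barely bind hmC opposite plain C, even at high concentration. DNMT1 depletion leaves more new strands unmethylated, so an enhancer could lose signal while keeping its hmC. Your methylated control cannot reveal this, because mC can assist recognition while being poorly bound itself.

Ligate adapters to your spare fragments, heat them at 95°C for ten minutes, and chill them on ice. Precipitate with anti-hmC and IgG in parallel. Among enhancers enriched over IgG in control cells, rank by the fall in input-normalized signal. You give up information about strand partners, which your question does not need.

Evidence for this preference is limited to one polyclonal on short probes. To see whether it affects your existing data, titrate your lot in gel shifts against matched hmC/mC, hmC/C and mC/mC duplexes. If only the first shifts well, your original losses may partly reflect lost methylation.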